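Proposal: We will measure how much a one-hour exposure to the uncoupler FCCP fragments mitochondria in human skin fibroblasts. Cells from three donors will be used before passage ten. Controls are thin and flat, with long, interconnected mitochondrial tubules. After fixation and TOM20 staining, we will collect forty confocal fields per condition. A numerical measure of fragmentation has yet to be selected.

Review: Any shape index infers identity from appearance, so I considered whether something else could imitate the expected change. Such imitation occurs in micrographs of septin proteins, where apparent domains are probably clumps of lipid. With mitochondria, the danger arises when controls are round dots, as they can be in macrophages. Their form factor has almost no room to fall, and fragmentation may raise it, probably through budding, giving a false impression of fusion.

These fibroblasts start with tubular networks, which score far above the minimum of 1. Breaking them into short pieces lowers the score, even if some pieces bear buds, so the conventional reading applies.

I recommend form factor, calculated as perimeter²/(4π × area). Segment all images with the same settings, summarise by cell and donor, and report a decrease from vehicle controls as fragmentation.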